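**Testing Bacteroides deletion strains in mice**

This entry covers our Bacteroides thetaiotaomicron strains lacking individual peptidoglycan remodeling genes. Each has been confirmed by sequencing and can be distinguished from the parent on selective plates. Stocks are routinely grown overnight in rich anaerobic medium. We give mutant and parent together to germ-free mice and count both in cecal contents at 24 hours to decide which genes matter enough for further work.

1. Measure length, width, and branching of both strains during exponential and stationary phase in the dosing medium. Wall defects can disappear in resting cells.

2. Dose separate groups with an all-stationary mixture and an all-exponential mixture. This is the essential step, because overnight cells alone can conceal a deficit exceeding tenfold. Evidence comes from another species, so prioritize mutants whose shape or stress tolerance changes with phase.

3. Harvest by each strain's growth curve and examine the final doses microscopically, since mutants may lag.

4. Equalize handling and plated viable doses. Deformed cells can skew optical density.

5. Compute each mouse's competitive index as output mutant/parent divided by its own dose's plated mutant/parent, which corrects for uneven mixing. Compare log indices between groups. The ratio of geometric means estimates the phase effect.

6. Run both mixtures in broth and through a brief bile challenge to check for general growth costs and envelope weakness, respectively.

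7. Record the phase beside every index. Shelve a gene as minor in this model at 24 hours only when both groups are near one.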